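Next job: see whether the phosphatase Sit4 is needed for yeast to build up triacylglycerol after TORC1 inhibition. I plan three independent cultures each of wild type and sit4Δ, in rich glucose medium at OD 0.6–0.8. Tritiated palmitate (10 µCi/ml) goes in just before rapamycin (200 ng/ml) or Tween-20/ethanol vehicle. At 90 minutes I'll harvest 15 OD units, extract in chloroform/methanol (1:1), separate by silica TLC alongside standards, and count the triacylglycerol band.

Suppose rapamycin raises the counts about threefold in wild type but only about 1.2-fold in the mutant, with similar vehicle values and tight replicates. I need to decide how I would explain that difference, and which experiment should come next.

The obvious reading is that Sit4 is needed for most of the rapamycin-induced triacylglycerol synthesis. The increase over vehicle falls from 200% to 20%, and similar vehicle values argue against a general inability of the mutant to take up or esterify palmitate.

Counts measure label, though, so could rapamycin simply alter palmitate uptake or its dilution by endogenous fatty acids? An effect shared by both strains would scale both responses and leave the gap intact. To erase it, the drug would have to enrich the precursor pool roughly 2.5-fold more in wild type than in the mutant within 90 minutes. That is a large, strain-specific shift to invoke when TORC1 inhibition is an established trigger of real fat storage in yeast, and Sit4 is one of its main effectors. Tracer effects could move the exact ratio, but are unlikely to produce this contrast.

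The likely explanation is that TORC1 inhibition releases Sit4 from Tap42 control, and Sit4 promotes flux into storage lipid. A good candidate step is activation of Pah1 by Nem1–Spo7, which supplies diacylglycerol. Next I'll follow tagged Pah1 on Phos-tag gels in both strains, with and without rapamycin. Loss of its dephosphorylation in sit4Δ would place Sit4 upstream, while normal dephosphorylation would point to a later or parallel step.

The straightforward reading holds: Sit4 is required for most of this response, directly or indirectly.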